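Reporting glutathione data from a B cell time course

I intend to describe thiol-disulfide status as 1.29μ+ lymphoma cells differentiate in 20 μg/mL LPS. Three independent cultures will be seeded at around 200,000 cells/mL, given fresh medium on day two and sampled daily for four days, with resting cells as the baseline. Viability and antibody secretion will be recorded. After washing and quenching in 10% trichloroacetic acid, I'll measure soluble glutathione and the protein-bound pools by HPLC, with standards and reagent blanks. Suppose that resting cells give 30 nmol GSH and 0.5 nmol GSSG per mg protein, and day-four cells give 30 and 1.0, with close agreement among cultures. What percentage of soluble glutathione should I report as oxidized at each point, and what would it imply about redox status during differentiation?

Let's follow a cell through the experiment. It meets LPS, grows and gains neighbors, so could crowding oxidize it? That would mainly require exhausted medium or failing health. We seed thinly and feed on day two, and GSH holds at 30 nmol/mg, which argues against starvation. With good viability and rising secretion, crowding is the less likely explanation, though density-matched resting cells would test it directly.

At harvest, our cell spends a few minutes being washed before acid halts its metabolism. Oxidizing just 1 nmol of its GSH would add 0.5 nmol GSSG, so prompt, cold handling matters. But both samples get the same treatment and contain the same GSH, so we would expect a shared offset, which wouldn't create a doubling.

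Now we count two glutathione units per GSSG. Resting cells give 1/(30 + 1), and day-four cells give 2/(30 + 2).

We should report 3.2% oxidized at rest and about 6.3% on day four, stated as glutathione equivalents. GSH:GSSG falls from 60:1 to 30:1, roughly a 9 mV shift if protein concentration and pH are unchanged. Differentiation is accompanied by modest oxidation of a pool that remains about 94% reduced. This is a whole-cell average, so it could reflect an expanding ER without any cytosolic oxidative stress.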